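A quick look at cells containing fewer DNA particles after an endocytosis inhibitor suggests that the whole decrease is blocked entry. Yet these drugs can also reduce attachment to the cell surface, and nobody knows why. Whenever a treatment weakens two things that both raise a signal, the intended one looks more important than it is.

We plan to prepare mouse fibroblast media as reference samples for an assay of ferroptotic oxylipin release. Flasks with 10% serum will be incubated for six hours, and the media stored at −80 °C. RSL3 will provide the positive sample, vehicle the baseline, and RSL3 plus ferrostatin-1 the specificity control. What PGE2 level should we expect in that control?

Ferroptosis corresponds to entry, and routine prostaglandin production to attachment, although the likeness is one of logic only. Ferrostatin-1 can lower release from healthy fibroblasts, so expect less PGE2 than in the positive sample, and possibly less than baseline. The size must be measured. Landing on baseline could wrongly certify the signal as ferroptosis-dependent, so qualify each batch as follows.

1. Prepare two further flasks with matched serum and incubation, one with cells and ferrostatin-1 only, and one with medium only.
2. Confirm that PGE2 is quantifiable with ferrostatin-1 only.
3. Accept rescue when the control's ratio to that flask is near one and clearly below the ratio of positive to baseline.
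4. List an oxylipin as released only if the positive exceeds both baseline and medium only. Many appear raised just because dying cells no longer consume them.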